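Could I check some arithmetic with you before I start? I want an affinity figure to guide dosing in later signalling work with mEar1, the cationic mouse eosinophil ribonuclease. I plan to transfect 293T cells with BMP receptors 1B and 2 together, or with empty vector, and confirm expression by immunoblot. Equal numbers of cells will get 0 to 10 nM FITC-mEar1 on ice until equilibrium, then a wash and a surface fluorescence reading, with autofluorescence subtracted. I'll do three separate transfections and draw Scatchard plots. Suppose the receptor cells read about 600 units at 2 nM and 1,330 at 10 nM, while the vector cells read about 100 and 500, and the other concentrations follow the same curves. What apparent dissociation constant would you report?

A cationic, FITC-labelled protein will stick to cells regardless of receptors, so how much of this is sticking? The vector cells give 50 units per nM at both concentrations, the straight line expected of nonspecific binding. Both sets of cells share that background, including anything due to the dye, so subtraction removes it.

That leaves 500 receptor-dependent units at 2 nM and 830 at 10 nM, which is clearly saturating. Taking free ligand as roughly what you added, bound/free is 250 and 83. The Scatchard slope is (83 − 250)/(830 − 500), or about −0.5 per nM, with maximal binding near 1,000 units. Since the slope is −1/Kd, I'd report an apparent Kd of about 2 nM.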